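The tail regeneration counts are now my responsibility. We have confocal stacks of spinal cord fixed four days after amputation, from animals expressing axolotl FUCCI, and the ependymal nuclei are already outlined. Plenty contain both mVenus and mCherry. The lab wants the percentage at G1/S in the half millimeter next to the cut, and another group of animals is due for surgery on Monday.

What does having both colors tell me? It could mean G1/S, but mVenus comes back before division, so it could equally mean G2/M. Neither group is detectably replicating, which rules out brief labeling. Monday's animals will get EdU for their final 12 hours, exceeding the roughly 9 hours of G2 plus M. Among double-positives, I will call labeled nuclei G2/M and count only unlabeled ones toward G1/S. Since experience elsewhere is inconsistent, I will verify that our mitoses are double-positive and labeled, and that mVenus-only nuclei stay essentially unlabeled.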